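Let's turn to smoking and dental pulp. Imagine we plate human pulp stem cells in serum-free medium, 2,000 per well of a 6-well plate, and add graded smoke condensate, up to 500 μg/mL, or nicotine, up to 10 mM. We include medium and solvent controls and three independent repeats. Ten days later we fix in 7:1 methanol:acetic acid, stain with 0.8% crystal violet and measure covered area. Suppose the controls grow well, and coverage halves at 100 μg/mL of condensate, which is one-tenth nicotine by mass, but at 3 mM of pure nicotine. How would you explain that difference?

Crystal violet stains the cells that remain attached, so the area covered after ten days reflects how many of the seeded cells survived and how far their colonies grew and spread. Halving that area gives us a common endpoint at which to compare the treatments, once we put them in the same units.

Condensate at 100 μg/mL supplies 10 μg/mL of nicotine. With a molar mass of about 162 g/mol, that is roughly 0.06 mM. Pure nicotine needs 3 mM, or about 490 μg/mL, to do the same thing. The condensate thus halves coverage while delivering only about one-fiftieth as much nicotine.

We might wonder whether sparse seeding has exaggerated the effect, since 2,000 cells in a well have little support from neighbours and a large supply of chemical per cell. A denser culture might well tolerate higher doses, and the two curves need not shift equally. But we seeded both treatments alike, and our controls grew well, so the cultures were not already failing. In these same cells, at this same density, nicotine alone needed fifty times the concentration that the condensate supplied. Seeding density cannot make up that shortfall, and our solvent controls account for the vehicle.

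We therefore explain the difference by the other nine-tenths of the condensate. It contains reactive aldehydes, phenols, quinones and polycyclic aromatic hydrocarbons, among many other compounds, which can deplete glutathione, damage proteins and DNA, and arrest or kill cells. Nicotine by itself is a comparatively weak inhibitor of pulp stem cell growth, and if the doses simply add, it contributes roughly 2% of the condensate's potency. The loss of coverage is driven mainly by the other smoke constituents, acting alone or in combination.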